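A materials chemist would assume that if a nanofiber mat survives washing, its ingredients do too. I read today that adhesion peptides seep out of acid-cured polyvinyl alcohol in water, leaving handsome fibers that cells barely grip. An initial alkali soak prevents this, though nobody knows why.

I also read about imaging antibody fragments on their target to map a vaccine response. Some boosted sites can go undetected, possibly because weakly binding fragments let go during purification. The chemistry differs, but I see one pattern: recovering the carrier doesn't guarantee recovering its passengers.

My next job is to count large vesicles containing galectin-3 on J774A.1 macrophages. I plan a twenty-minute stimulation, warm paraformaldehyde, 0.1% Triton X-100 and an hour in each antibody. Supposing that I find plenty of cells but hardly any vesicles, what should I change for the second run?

I too am asking passengers to stay aboard through processing, when the loosest are always likeliest to leave. My cells are the mat, my vesicles the peptides, and detergent the wash. I could spend weeks strengthening a stimulus that already works.

The alkali trick belongs to those fibers, and my own fixation won't be protection enough: fixed vesicles detach in as little as 0.01% SDS with 0.004% Triton. I'll therefore mix 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% and 0.0006%. The coverslips get eight minutes at room temperature and a single gentle wash. I'll count by transmitted light after fixing and again after staining, since even this treatment may leave me only half of the original vesicles.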